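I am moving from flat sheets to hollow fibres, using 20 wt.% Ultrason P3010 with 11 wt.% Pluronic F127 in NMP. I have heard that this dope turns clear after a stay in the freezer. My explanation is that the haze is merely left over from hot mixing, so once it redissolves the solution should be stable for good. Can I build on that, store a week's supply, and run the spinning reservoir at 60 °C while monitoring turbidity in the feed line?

High turbidity readings arise when this mixture separates into two phases that scatter light, and heating drives that separation. Chilling to about −16 °C and returning to room temperature does clear it. Your explanation is possible near 10 wt.% additive, but chilling may instead produce a metastable solution that is simply slow to separate again. You therefore cannot assume a week of stability. Neither explanation supports a 60 °C reservoir, where the mixture is two-phase.

Complete hot dissolution and degassing first. Cool the dope, seal it and chill it, trying overnight initially. Let it reach 20–25 °C unopened and unheated, then confirm clarity. The procedure is established for casting, so check that your pump can deliver the unwarmed dope and that it stays clear through the line.

To settle storage, follow turbidity for the intended week in two sealed vials, one chilled and returned, the other simply rested. Meanwhile, make one run's worth at a time and spin it promptly with the reservoir heater off.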